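How can accurate measurements give a false comparison? Take a strip that separates blood into red cells and plasma. The plasma looks uniform, yet protein recovery is highest next to the red cells, for reasons nobody has established. Cut closer on one strip, and that donor seems richer in protein.

Or take lung-function references pooled across ancestries. They predict unexpectedly large volumes in the very old, probably because larger-lunged groups dominate at those ages. Both comparisons quietly swap one part of the whole for another.

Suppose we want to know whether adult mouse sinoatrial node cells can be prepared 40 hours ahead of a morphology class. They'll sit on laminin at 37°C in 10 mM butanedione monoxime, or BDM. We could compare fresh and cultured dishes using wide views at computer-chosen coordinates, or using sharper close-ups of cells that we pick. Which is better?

Picking allows the same swap, since our eyes favour whatever still looks right. We'd be moving the cut toward the richest band, and our older sample would have a different membership. The cultures would pass, and the class might receive mostly round cells.

So take the wide views. In BDM, these cells can shorten and round up as they do without any inhibitor, despite a few lovely exceptions. Use 20 µM (S)-nitro-blebbistatin, which can keep both length and spindle fraction. About 6.5 µM ordinary blebbistatin keeps length but sacrifices some spindles. Evidence across laboratories is mixed, so compare all three with plain medium in three isolations, measuring lengths and counting every cell, spindle or round, at 0 and 40 hours.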